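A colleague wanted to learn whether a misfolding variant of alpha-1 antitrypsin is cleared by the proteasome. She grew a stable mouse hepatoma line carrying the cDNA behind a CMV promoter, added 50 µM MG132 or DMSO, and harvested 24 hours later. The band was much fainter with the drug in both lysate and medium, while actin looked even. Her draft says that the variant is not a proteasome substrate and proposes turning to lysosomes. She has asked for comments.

The conclusion does not follow, because the experiment never checked synthesis. A heterologous promoter does not shield a transcript from MG132. After a day at a high dose, mRNA can fall enough to reduce protein severalfold in both cells and medium. Cellular protein is roughly t × m / (d + s), where m is mRNA and t, d and s are the rate constants for translation, degradation and secretion. A large fall in m can outweigh a fall in d. Even actin bands offer little reassurance, since actin is long-lived.

I recommend the following work, with the first item taking priority.

1. Measure transgene mRNA under the exact conditions blotted. Use DNase and controls without reverse transcriptase, because construct DNA also amplifies. Verify reference genes at equal RNA input, and calculate 2^(−ΔΔCt). If mRNA fell along with protein, the blot neither establishes nor excludes proteasomal degradation.
2. Pilot 1–10 µM for 2–8 hours against matched vehicle. Choose the mildest treatment that accumulates polyubiquitin while preserving viability and transcript. If the secreted band is faint, concentrate the medium before considering longer exposure.
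3. Blot the insoluble pellet beside lysate and medium, because a misfolded variant may have aggregated.
4. Measure turnover with a short chase, counting secreted protein so that export is not mistaken for destruction.
5. Express an unrelated reporter from the same vector. A fall in its mRNA would suggest a promoter-level or global effect. Any appeal to NF-κB would need IκBα and nuclear p65 measurements.
6. Repeat the chase with epoxomicin. Slower loss with both inhibitors in viable cells would support proteasomal degradation.

Transcript loss is only a candidate explanation until she measures it. The evidence for it is slim, toxicity has not been excluded, and some cells increase CMV-driven expression under MG132. For now, the draft should leave the degradation route open.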